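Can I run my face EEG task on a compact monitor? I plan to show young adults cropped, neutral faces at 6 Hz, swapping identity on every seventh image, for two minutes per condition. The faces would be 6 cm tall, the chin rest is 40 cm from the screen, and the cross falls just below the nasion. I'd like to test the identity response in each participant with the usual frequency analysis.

Convert the face height to visual angle first: 2 × arctan(height / (2 × distance)). Your 6 cm at 40 cm comes to about 8.6°.

That matters because faces around 3° tall weaken the identity response enough that two-minute recordings often miss it, even with a significant base response. Detection levels off at roughly 6.7°. Thanks to your close chin rest, you are comfortably within the recommended 6.7–12°, so the compact monitor poses no size problem. Your fixation point is a reasonable choice too.

Carry on with the standard analysis. Pool the occipitotemporal channels, then add up harmonics one through nine of 6/7 Hz, dropping the seventh because it lands on 6 Hz. Count a response when z exceeds 1.64 relative to the surrounding bins, separately for each participant and condition. Most people should pass. If someone doesn't, repeat the recording, and if it fails again, try other fixation points twice each before drawing conclusions.

Use the monitor and the faces just as you planned.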